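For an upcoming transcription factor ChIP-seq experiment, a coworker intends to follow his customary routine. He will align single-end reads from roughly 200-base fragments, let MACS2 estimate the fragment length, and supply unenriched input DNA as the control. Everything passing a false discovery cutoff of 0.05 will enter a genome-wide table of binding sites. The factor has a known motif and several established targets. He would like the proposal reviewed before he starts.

The proposal contains only one peak call, so it cannot reveal what the input does to the table. Controls can add peaks as well as remove them. In one human liver FXR dataset, MACS2 finds about eight times more with input than without at this cutoff. How far that extends to other factors is uncertain, but a comparable increase would leave his table dominated by unexamined additions. I recommend these changes.

1. Set the fragment length with `--nomodel --extsize 200`. A much too short automatic estimate inflates the count about sixfold in a mouse liver FXR dataset with a nonspecific IgG antibody control. When the estimate is close, this setting matters little.

2. Make the most important change, which is to run at `-q 0.05` both with and without `-c`. Keep all other options identical, including effective genome size. Remove blacklisted regions, the known sources of artifacts, from each list.

3. Compare positions to identify added and removed peaks, because a smaller total can still contain new calls. If the input adds few, keep it and finish here.

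4. If it adds many, check the input's sequencing depth. Measure the proportion of added peaks containing the motif, and compare it with random regions of matching length and GC content. View their profiles too, but do not decide on height, since even noise gets called for having many reads.

5. Examine the removed peaks. A corresponding pileup in the input indicates an artifact that should stay out.

6. Keep the input if its additions are clearly richer in the motif than the random regions. If they are mainly flat and motif-poor, first try a better control, or the no-control list with input pileups screened out.

He should put any replacement through the same inspection and use it for the table if it fares better and retains the established targets.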